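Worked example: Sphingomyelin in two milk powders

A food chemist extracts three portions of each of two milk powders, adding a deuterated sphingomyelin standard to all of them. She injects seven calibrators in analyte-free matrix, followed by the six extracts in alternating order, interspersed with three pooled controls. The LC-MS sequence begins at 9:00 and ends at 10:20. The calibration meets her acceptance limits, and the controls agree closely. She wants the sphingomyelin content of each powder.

When acquisition stretches across plates or days, a lipid's response relative to its deuterated standard can drift, and each sample should be read from a curve run near it. Here the entire sequence lasts eighty minutes. Every extract already sits beside the calibration, and the controls confirm a steady response, so one curve is appropriate.

The chemist fits area ratio R against concentration C as R = a + bC, weighted 1/C. She calculates C = (R − a)/b for each extract, accounts for extract volume and portion mass, and reports each powder's mean and standard deviation.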